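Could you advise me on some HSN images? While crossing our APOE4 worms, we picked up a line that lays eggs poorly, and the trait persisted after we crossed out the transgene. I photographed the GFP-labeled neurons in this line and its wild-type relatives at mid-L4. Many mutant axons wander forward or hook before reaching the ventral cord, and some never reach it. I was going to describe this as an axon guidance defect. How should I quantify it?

Most people would start by counting misrouted axons and calling them guidance errors, and that is right here. That reading becomes misleading in APOE4 adults, whose axons usually grow out normally and acquire kinks or hooks over the following days. Your pictures were taken at L4, so the routes were wrong before adult aging or internal hatching could affect them.

Code the files and use wild-type larvae of the same stage to define acceptable routes. Score one HSN per animal, on a side chosen in advance, recording whether its axon grows ventrally and joins the cord. Divide misrouted axons by the number scored, then compare strains with a chi-squared test, or Fisher's exact test if expected counts are small. Measure each soma's distance from the vulva and cord too, since migration defects can accompany misrouting.

You have no need for FUdR or an aged cohort. Report a developmental guidance phenotype, and go on to map the mutation and test whether a wild-type copy of the gene restores the route.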